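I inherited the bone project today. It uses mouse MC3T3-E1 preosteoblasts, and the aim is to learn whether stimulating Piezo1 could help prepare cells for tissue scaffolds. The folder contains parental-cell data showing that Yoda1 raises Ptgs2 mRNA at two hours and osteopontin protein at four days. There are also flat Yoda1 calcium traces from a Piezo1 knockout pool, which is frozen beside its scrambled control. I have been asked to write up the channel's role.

What do those traces actually tell me? They cover a few minutes, and nobody has measured osteopontin in the knockout. Four days gives Yoda1 time to do other things. Effects that slow often do go away without Piezo1, so I shouldn't presume an artefact either. I could even lose most of the Ptgs2 response and keep much of the protein response. The literature is inconsistent, and evidence for persistence is limited, so I need to check in these cells.

First I'll thaw early vials and genotype the pool. Every passage I use gets a calcium check up to my top dose. I'll include ATP, plus an unrelated osteopontin inducer, because cells that cannot make the protein at all would mimic dependence.

Then comes the experiment that matters. I'll run both lines side by side at three doses, with vehicle for both harvests, on at least three separate occasions. I'll look at baselines too, since deletion could shift differentiation by itself. A tidy dose curve won't settle specificity.

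Ptgs2 and osteopontin each get their own number, R = log(knockout fold change) / log(control fold change), with each fold change taken over its own vehicle. Zero means wholly dependent and one means independent. If a fourfold rise became twofold, R would be 0.5. I need intervals, as a weak control response makes the ratio erratic, and a genotype-by-treatment test matched by experiment.

I'll back this up with siRNA and see whether BAPTA-AM blocks the two-hour response.

The write-up will rest on conditions where controls respond well and little survives deletion. If osteopontin still climbs, I'll need validated null clones to distinguish leftover functional cells from another drug target. Either way, Piezo1 gets credit only for what disappears, and mechanical loading on a scaffold will need its own test.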